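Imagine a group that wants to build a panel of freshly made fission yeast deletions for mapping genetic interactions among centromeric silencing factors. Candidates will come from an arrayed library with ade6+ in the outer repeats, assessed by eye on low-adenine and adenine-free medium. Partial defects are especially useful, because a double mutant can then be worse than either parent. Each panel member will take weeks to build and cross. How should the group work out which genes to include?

The natural first move is to collect pink colonies, since partial expression of ade6+ should give partial colour. But what the panel needs is the reverse inference: given an intermediate score, how likely is a silencing defect?

Each score reports on an inserted gene, so a class can mix true silencing mutants with strains that alter only the reporter or its readout. The true ones can't yet be counted, but previously known genes can. That gives a proxy for each readout and class:

Richness = known silencing genes in the class ÷ strains in the class.

Strong classes perform about equally. In the intermediate class, growth is roughly four times richer, although that factor is thinly supported and the cause is unknown. Selecting by colour means nearly twice the candidates and no additional known genes. Colour-only strains may still include real, weak mutants.

To obtain the counts, pin four colonies per strain. Five days at 32°C on selective PMG, followed by two at 4°C, is workable. Include wild type, clr4Δ and sir2Δ, and check that the mild sir2Δ control separates from wild type. Grade both readouts from 1, strong derepression, to 4, wild type. Begin with growth classes 1 and 2 regardless of colour, calculate richness, and extend until known genes stop appearing. Confirm that mild mutants are present.

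Since richness is only a proxy, measure native centromeric transcripts by RT-qPCR, allowing for the loss of about half the unannotated candidates. Retest negatives with ura4+ at the same site to identify ade6+-specific effects. Derepression of both reporters alone is not confirmation. Some library strains retain their gene, so check hits and missed known genes by PCR. Growth also misses real factors, including SHREC components, so absence excludes nothing.

Unless the group's own richness values favour colour, it should remake the confirmed growth hits as independent deletions and build the panel from those.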